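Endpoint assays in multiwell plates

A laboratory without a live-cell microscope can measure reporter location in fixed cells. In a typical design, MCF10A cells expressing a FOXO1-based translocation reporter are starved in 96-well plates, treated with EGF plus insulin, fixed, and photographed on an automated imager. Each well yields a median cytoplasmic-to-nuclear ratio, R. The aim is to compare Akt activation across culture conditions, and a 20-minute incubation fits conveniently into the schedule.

The fixation time determines what this assay measures. Although Akt is active within minutes, the reporter also undergoes Akt-independent export for approximately the first hour. A plate fixed at 20 minutes preserves both contributions. Subtracting unstimulated wells cannot separate them, since both follow stimulation.

Choose the endpoint with a pilot series fixed at, for example, 20, 60, 90, 180 and 360 minutes. At every time, include unstimulated wells and stimulated wells pretreated with vehicle or with one of two distinct Akt inhibitors at its lowest fully effective dose. For each inhibitor, calculate

f = (R_inhibitor − R_unstimulated) / (R_vehicle − R_unstimulated).

Even an effective drug will allow an early rise before R sinks. Fix the main experiment at a time when f has settled near zero for both compounds, usually 90 minutes or later, and report R above the unstimulated value. Reduce the stimulus if wells cluster at the assay's upper limit.

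This timing is established only for one reporter, cell line and stimulus, so repeat the pilot when any changes. Questions about the 20-minute response call for phospho-Akt or phospho-PRAS40 staining.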